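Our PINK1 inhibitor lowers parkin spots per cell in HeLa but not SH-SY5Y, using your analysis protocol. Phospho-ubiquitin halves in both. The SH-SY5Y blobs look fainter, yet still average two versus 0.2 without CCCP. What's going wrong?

My best bet is that the inhibitor works in both lines, as phospho-ubiquitin suggests, but spot counting misses it in SH-SY5Y. If mitochondria cluster into about two blobs, reducing parkin recruitment can make them smaller and fainter without changing their number. Counts can therefore respond clearly to CCCP and still miss partial inhibition.

These are the causes I'd consider, likeliest first.

1. The count has saturated. In your existing images, measure total blob area per cell and mean blob intensity divided by that of the remaining cytoplasm, after background subtraction. Cells without blobs have no ratio, so report their frequency too. Also try the pixel standard deviation divided by the mean across the cytoplasm, which needs no spot detection. A drop with inhibitor supports this explanation.

2. The analysis hides the dimming. Per-image rescaling or automatic thresholds can make faint and bright blobs score alike. Use raw, unsaturated images and one threshold per line, set from that experiment's controls. Check that size limits retain large blobs.

3. Recruitment has plateaued, with half the phospho-ubiquitin still sufficient. If intensity and area really are unchanged, try 15, 30, 60 and 120 minutes at 5 and 10 µM CCCP, then titrate the inhibitor where recruitment is about half maximal.

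Reanalyse first, since that needs no new cells. Next time, add TOM20 or HSP60 staining and measure mitochondrial relative to cytosolic parkin in both lines, comparing cells with similar expression. Check mitochondrial clustering too, since it can change blob area. HSP60 is safer at later times because parkin promotes TOM20 degradation. If the cells are too compact to segment, blot for MFN2 ubiquitination as a readout of parkin activity.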